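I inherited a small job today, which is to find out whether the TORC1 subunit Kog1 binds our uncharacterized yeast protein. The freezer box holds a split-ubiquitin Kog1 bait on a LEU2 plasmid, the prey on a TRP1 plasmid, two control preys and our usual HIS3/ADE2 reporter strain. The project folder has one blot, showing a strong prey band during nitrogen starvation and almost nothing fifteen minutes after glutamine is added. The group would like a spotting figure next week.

That blot decides how I pour the plates. Our agar is rich in nitrogen, so I would be testing binding under the very condition that removes the prey. Loss that fast makes me suspect the proteasome, and an empty spot would tell me very little.

My first thought is rapamycin, but I need colonies. At 200 ng/mL it arrests growth, and at a dose the cells tolerate, TORC1 may still mark the prey. It would also perturb the complex I am using as bait. I will block the proteasome itself, so that the prey can persist even after it is marked. Our usual strain should still grow.

First I will make three synthetic dextrose agars: −Leu/−Trp for general growth, −Leu/−Trp/−His for one reporter and −Leu/−Trp/−Ade for the other. Selecting for both together could cost me a faint signal.

Next I need MG-132 at 7.1 mg/mL in DMSO, which is 15 mM. When the autoclaved agar reaches about 55°C, each liter gets 5 mL of that and 0.3 mL of 10% SDS, for 75 µM drug, 0.5% DMSO and 0.003% SDS. I must remember the SDS, since uptake is poor without it. A duplicate set gets just solvent and detergent.

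Then I will adjust Kog1 with the test, positive and negative preys to an OD600 of 1, spot tenfold dilutions on everything, and wait three days at 30°C.

I am looking for the test pair to beat the negative prey on one selective plate, with similar growth on −Leu/−Trp. Seeing that only with MG-132 would fit degradation having hidden the binding, though I would still want a pull-down with purified proteins because the drug acts broadly.

The evidence for this dose is slim. If my controls are sick only on drug, I will lower it. If the pair stays negative, I will blot to see whether the prey actually rose. Vacuolar turnover, weak expression or a badly oriented tag would need another fix.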